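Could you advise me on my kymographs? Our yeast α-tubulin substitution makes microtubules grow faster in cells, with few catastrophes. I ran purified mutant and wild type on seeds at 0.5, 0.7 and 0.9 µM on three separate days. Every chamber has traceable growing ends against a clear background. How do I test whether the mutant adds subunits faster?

Analyze the movies you have. Lower concentrations, or blending as a fallback, become necessary when a mutant assembles so readily that seeded growth cannot be measured at wild-type loadings. Yours grows cleanly at all three.

Fit v = kC − b to growth rate against concentration for each protein on each day. Compare the slopes k, which reflect apparent on-rates, and the speeds at matching concentrations, treating days as replicates. Similar slopes would be believable, since faster growth in cells need not carry over to purified tubulin.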